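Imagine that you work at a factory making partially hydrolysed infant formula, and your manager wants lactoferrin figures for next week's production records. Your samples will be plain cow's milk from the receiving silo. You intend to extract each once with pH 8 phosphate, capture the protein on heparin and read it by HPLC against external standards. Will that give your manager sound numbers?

An external standard tells you how much protein reaches the detector, and nothing about how much you left behind. So you have to think about what you're extracting from.

When does that cause trouble? Put lactoferrin into some partially hydrolysed formulas, extract once with plain phosphate, and you get only about half back. Labs don't all see the same thing, so someone analysing those powders checks spike recovery with two warm extractions and moves to a pH 6 buffer with urea and other additives if it's under 90%. Possibly food components hold on to the protein or hinder its binding, or perhaps one round simply doesn't finish the job.

Now, what's in your bottles? It's milk from the receiving silo. Nothing has been hydrolysed or blended in, and a single plain extraction works well for milk, whichever account of the formula loss is right. What the factory later makes has no bearing on your sample. So extract once at pH 8, run your heparin column and HPLC, and give your manager the figures.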